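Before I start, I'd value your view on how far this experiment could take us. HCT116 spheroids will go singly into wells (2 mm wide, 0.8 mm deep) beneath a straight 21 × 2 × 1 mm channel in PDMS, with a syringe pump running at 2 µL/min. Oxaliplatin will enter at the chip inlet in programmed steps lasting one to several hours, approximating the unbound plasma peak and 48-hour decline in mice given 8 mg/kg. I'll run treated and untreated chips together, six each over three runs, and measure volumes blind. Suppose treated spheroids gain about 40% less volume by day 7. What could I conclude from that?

My first question is whether the spheroids would see the programmed profile. The channel holds 42 µL, giving a 21-minute turnover, and diffusion down a 0.8 mm well takes roughly 10 to 20 minutes. Because the drug enters at the inlet, tubing adds little delay. Smearing would have to last hours to erase these steps. Here it should round off the shortest peak while largely preserving total exposure.

Then I think about what the drug touches. PDMS absorbs hydrophobic compounds, but oxaliplatin is hydrophilic, so I expect little loss to it or the syringes. The medium is less inert, since chloride, sulfur-containing amino acids and serum proteins react with oxaliplatin over hours. Solutions left warm for two days could deliver appreciably less intact drug, so I'd load them fresh and sample the outlet. That would affect the exposure I quote, but wouldn't create false inhibition. Flow is very gentle, and any effects of the chip are shared by controls on the same pumping schedule.

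I'd conclude that an oxaliplatin exposure approximating the mouse's unbound plasma profile reduces HCT116 spheroid volume gain by about 40% over seven days. That is a real, partial growth inhibition, although volume alone can't separate killing from arrest. It wouldn't establish the same percentage in mice, or that the profile's shape matters. To go further, I'd compare it with a constant exposure of equal area under the curve, add proliferation and death markers, and benchmark against xenografts given 8 mg/kg.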